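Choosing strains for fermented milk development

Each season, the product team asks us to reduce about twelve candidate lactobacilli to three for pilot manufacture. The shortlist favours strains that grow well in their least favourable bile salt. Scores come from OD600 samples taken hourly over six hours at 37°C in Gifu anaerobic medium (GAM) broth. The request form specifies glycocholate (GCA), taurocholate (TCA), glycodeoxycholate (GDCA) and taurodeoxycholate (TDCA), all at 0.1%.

1. Amend the request to 0.05% GDCA. At 0.1%, the culture can slowly set during incubation, and the shortlist could then rest on sampling errors.
2. Retain 0.1% for the other salts. This includes TDCA, whose deoxycholate core does not make it behave like GDCA in this broth.
3. Run a six-hour pilot with and without bacteria, tilting and pipetting hourly. The setting is sparsely documented, and 0.05% needs confirming for our strains and medium.
4. Reject values from any thickened culture, because no blank corrects an unrepresentative sample. Repeat that salt at a lower dose for all candidates so that their scores remain comparable.
5. Score each time point as 100 × OD600 with bile / OD600 without bile, both blank-corrected. This allows for differences in ordinary growth.
6. Identify each strain's least favourable salt in an additional run at about 1 mM each, since unequal doses confound that judgement.
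7. Send the shortlist with concentrations stated. Label scores as relative turbidity, because claims about survival require colony counts.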